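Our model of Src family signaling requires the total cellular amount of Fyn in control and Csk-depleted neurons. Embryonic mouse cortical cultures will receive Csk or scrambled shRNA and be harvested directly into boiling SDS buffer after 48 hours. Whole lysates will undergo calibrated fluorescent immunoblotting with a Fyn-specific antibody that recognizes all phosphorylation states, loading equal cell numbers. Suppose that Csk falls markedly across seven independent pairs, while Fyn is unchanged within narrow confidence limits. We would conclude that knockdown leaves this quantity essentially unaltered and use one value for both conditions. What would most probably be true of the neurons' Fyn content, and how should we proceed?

Csk restrains Fyn by phosphorylating its inhibitory tail, and activated Src family kinases can be ubiquitinated and degraded. I might therefore have expected Fyn to fall after knockdown. That expectation, however, assumes activation strong and sustained enough for degradation to outrun synthesis. Partial depletion developing over 48 hours in neurons need not meet that condition, so I should ask whether this measurement could hide a real change.

Active Fyn could move into rafts or cytoskeletal material and be lost in a mild detergent pellet, but boiling SDS and whole lysates recover those pools while also stopping enzymes quickly. An antibody sensitive to tail phosphorylation could confuse modification with amount, and a cross-reactive one could let Src or Yes mask a decline. Yours is specific and recognizes all phosphorylation states. Calibrated fluorescence addresses saturation, and loading equal cell numbers gives the per-cell quantity your model needs without relying on a housekeeping protein.

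Could the perturbation simply have missed most cells? A marked fall in Csk across the whole culture argues against that. Glia might dilute a neuronal change, but embryonic cortical cultures are ordinarily mostly neurons, and a precisely offsetting glial response seems contrived. Seven independent pairs with narrow confidence limits also provide positive evidence that any difference is small. Fyn activity may well have risen, and its abundance might shift after longer depletion, but neither alters the total measured at this harvest.

I think it very likely that the neurons' total Fyn content really is essentially unchanged at 48 hours. Proceed as planned and use one value for both conditions.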